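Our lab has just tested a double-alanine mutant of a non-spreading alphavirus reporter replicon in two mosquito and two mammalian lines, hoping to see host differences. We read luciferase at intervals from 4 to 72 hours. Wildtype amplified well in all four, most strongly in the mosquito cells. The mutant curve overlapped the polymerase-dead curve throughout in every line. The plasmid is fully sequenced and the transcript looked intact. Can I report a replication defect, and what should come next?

You can report the defect, and the next job is to test protein stability.

When a mutant fails in one host but gives signal in another, the replicated RNA needs sequencing, because wildtype revertants may have taken over and produced that signal. Yours never rose above the polymerase-dead control anywhere. There is no amplification to attribute to a revertant, so sequencing RNA from these cells is unnecessary.

1. Plot mutant, wildtype and dead control together for each line, and state that mutant replication was undetectable through 72 hours.
2. Express the mutant and wildtype proteins from matched, non-replicating constructs. Comparing the replicons themselves would mislead you, since wildtype makes more protein simply by amplifying its RNA.
3. Compare abundance by western blot with loading and transfection controls, checking polyprotein processing where relevant.
4. If the mutant protein is scarce, block translation with cycloheximide and follow its decay alongside wildtype.

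An unstable protein suggests that the substitutions disturb folding or turnover. Normal accumulation is consistent with a more direct role in replication, although it does not prove one. Either way, these data give no evidence of a host-specific requirement.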